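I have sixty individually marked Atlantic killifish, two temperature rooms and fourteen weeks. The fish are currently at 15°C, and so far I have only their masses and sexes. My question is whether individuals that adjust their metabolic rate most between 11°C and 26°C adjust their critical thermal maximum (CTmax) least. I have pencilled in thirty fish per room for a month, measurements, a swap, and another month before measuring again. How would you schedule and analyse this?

Start all the fish you intend to compare at 11°C. In killifish, warm acclimation and testing can leave CTmax roughly 1°C high and metabolism low a month into the cold, with no evident effect in the opposite direction. Your swap could give half the fish smaller CTmax changes and larger metabolic changes, creating the very relationship you are looking for. Averaging the orders would remove only half the bias in the means.

1. Allow at least four weeks cold, measure, then allow about four weeks at 26°C and measure again. Always do respirometry before CTmax.
2. Test some constant-temperature controls on both dates to reveal time and retesting effects.
3. If you must use both orders, give the warm-to-cold leg six to eight weeks. Look for a plateau in spare fish with the same history, using new individuals each time. Let some warm-first fish skip the warm CTmax trial to separate heat hardening from slow acclimation.
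4. With both orders, fit `trait ~ temperature * order + log(mass) + sex + (1 | fish)`, with metabolism logged and tank effects if replicated. Omit period, which duplicates the interaction. Estimate the order difference and its confidence interval at each temperature. If only the cold shows a gap, take the mean temperature effect from the first round.
5. Score each fish as warm minus cold CTmax and log2(warm/cold) mass-corrected metabolism. Correlate these scores within each order you used, and check that the answers agree.
6. Compare variances between temperatures and model them separately if needed. If cold CTmax varies more, it will dominate the change. Even independent readings give R² = Var(cold)/[Var(cold) + Var(warm)] between the change and the cold value, so that correlation alone shows no trade-off.

These schedules have not been validated, which makes the controls and plateau checks worth their tank space.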